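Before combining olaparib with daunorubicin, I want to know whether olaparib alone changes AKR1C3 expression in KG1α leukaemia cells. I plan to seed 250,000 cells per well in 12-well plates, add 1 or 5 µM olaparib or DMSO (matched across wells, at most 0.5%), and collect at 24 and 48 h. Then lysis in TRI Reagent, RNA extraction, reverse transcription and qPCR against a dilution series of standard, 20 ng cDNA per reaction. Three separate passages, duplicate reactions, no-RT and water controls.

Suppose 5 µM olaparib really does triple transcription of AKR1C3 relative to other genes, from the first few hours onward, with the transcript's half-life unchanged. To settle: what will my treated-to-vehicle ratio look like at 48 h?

Loading 20 ng of cDNA per reaction, with equal reverse transcription efficiency, measures AKR1C3 copies per amount of total RNA. A well with fewer cells yields less RNA but gives the same reading if each cell's RNA composition is unchanged. Transcript abundance reflects synthesis against loss, so tripling synthesis at an unchanged half-life eventually triples abundance, with the gap closing by half in each half-life.

Could olaparib damage the cells enough to distort that? It would need to cause extensive death, so that much of the RNA was degraded or came from an unrepresentative group of survivors. PARP inhibition harms cells gradually as they replicate, and 48 h allows only about one or two divisions. KG1α is also a fairly apoptosis-resistant line. At 5 µM I would expect some slowing of growth at most, with the bulk of the cells still viable. Equal cDNA loading takes care of the lower cell number, and a small dying fraction contributes too little RNA to erase a threefold change. DMSO is matched, so its effect is shared.

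As for timing, the cells will have had about 45 h at the higher transcription rate. I don't know the half-life in this line, but as rough illustrations, 10 h would give a ratio of about 2.9, and even 24 h would give about 2.5. Dilution by growth would bring both a little closer to 3.

**I expect a treated-to-vehicle ratio close to 3 at 48 h.** With efficient amplification, the treated samples will cross threshold about 1.6 cycles earlier, well beyond the usual scatter between duplicates. The 24 h ratio should be similar or somewhat lower. I will read copy numbers from the standard curve, average the duplicates, and calculate the ratio against the time-matched vehicle for each of the three passages.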